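Three hours after receiving the channel activator Yoda1, red cells in culture medium show no measurable water loss. In calcium-rich saline, half an hour is enough. Yet the drug works in medium too, from about six hours, with the delay probably due to lower calcium.

A refolding enzyme can be just as deceptive. When a chaperone, a protein that assists folding, keeps recapturing its subunits, they are slow to join into active enzyme. Early rates suggest that refolding has failed, whereas a longer recording reveals the activity.

The mechanisms differ, but in each case a window that is ample for the quick version makes postponement look like loss.

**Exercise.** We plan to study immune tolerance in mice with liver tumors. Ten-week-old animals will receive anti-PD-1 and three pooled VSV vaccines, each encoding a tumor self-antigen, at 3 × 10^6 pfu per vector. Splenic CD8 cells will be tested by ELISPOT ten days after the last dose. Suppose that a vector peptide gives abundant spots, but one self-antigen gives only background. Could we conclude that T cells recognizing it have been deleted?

**Solution.** The window here fits the antiviral response, so a slower response could be hidden beyond it. The vector peptide is like the saline sample or the native enzyme: it proves that the assay works, but says nothing about how long the other case needs. The self-reactive cells may, like the unassembled subunits, be present and capable. Inferring deletion would overstate tolerance.

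We could conclude only that no response was detectable at that dose on that day. CD8 responses to a VSV-encoded self-antigen can enlarge between days 10 and 30, despite the contraction expected for antiviral cells, and this dose can give a negative followed by a positive. The explanation is unproven, and the evidence comes from one model.

Add a preassigned cohort about 30 days after the last dose, with its own blockade-only and matched irrelevant-vector controls. A specific response then would rule out complete deletion. If there is none, test that vaccine alone at 10^7 pfu, also late, before setting the antigen aside.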